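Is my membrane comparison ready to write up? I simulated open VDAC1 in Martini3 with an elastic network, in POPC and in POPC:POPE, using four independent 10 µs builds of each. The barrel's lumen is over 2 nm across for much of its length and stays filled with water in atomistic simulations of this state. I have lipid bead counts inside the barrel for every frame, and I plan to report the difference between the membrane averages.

A rushed write-up would get the error bars wrong by treating every frame as independent. Average within each build, then calculate the difference and its uncertainty from the four means per membrane. With that, your plan is sound.

These comparisons do have a deeper problem when a pore dewets atomistically while its Martini3 counterpart holds on to water. The retained water can limit lipid entry and decide whether composition appears to matter, so those systems need a parallel set with water kept out. You say that open VDAC1 stays filled atomistically, which means your solvated runs already represent the right state. You have no need for a dry set.

Use the same counting volume in both membranes, and split the lipid counts into headgroups, tails and individual molecules. Include the water count too, at about four molecules per bead, so readers can compare it with atomistic values. Then report your difference as applying to the open channel, and avoid calling the occasional headgroup a blockage.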